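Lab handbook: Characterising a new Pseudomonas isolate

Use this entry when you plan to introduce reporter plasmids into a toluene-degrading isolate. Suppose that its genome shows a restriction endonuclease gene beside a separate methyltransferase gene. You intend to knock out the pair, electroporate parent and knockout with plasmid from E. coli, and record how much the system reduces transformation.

Knocking out the pair changes the cell's methylation as well as its restriction. Where a methyltransferase silences a methylation-dependent nuclease, losing it raises a new barrier, and the comparison can understate restriction. Whether your isolate works this way is unknown, so proceed as follows.

1. Remove just the endonuclease gene, so that methylation is preserved.
2. Purify one plasmid from both E. coli and the parent. The E. coli stock needs unprotected recognition sites, or the enzyme has nothing to cut.
3. Transform both strains with both stocks. With the E. coli stock, mutant transformants per microgram divided by parental transformants per microgram gives fold restriction. The parental stock is protected, so its ratio should approach one.
4. Before using a knockout of the pair, give it equal amounts of independently prepared plasmid from itself, the parent and E. coli. A clear preference for its own over the parent's suggests methylation-dependent restriction.
5. If that preference appears, grow competent cells expressing the methyltransferase, with empty-vector cells for comparison. Better transformation with methylated plasmid supports repression of a second barrier. Record the value from step 3.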